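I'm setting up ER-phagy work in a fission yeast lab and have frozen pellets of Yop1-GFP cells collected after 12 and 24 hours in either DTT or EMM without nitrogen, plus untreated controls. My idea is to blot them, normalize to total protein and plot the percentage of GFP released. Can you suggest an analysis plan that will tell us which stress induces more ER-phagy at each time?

Released GFP records two events, arrival in the vacuole and proteolysis there. DTT can hinder the second, so your percentages could put the stresses in the wrong order however carefully you normalize.

Blot the pellets to document processing, then grow fresh cells for the ranking.

First, measure capture. Give a fusion-defective *fsc1Δ* strain 10 mM DTT, nitrogen-free EMM or no treatment, and prepare thin sections at both times. In over 50 cells per sample, count autophagosomes containing a membrane ring and divide by the number of cells. Counting every autophagosome would mix in bulk autophagy.

Second, estimate arrival in your reporter strain with a vacuole lumen marker. Use background-corrected vacuolar fluorescence over whole-cell fluorescence, less the control value. This measure is unvalidated and responds to pH. In budding yeast, where DTT-induced ER whorls need no autophagosomes, you would rely on arrival alone.

Rank each time separately. If DTT leads in capture or arrival but trails in cleavage, suspect slowed degradation, although that explanation remains unproven in fission yeast.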